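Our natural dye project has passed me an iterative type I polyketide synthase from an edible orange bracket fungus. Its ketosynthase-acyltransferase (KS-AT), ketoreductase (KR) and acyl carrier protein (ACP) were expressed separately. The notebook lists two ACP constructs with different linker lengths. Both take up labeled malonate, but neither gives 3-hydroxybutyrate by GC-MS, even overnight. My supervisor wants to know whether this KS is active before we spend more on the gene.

Both blanks share one feature: the carrier was cut from a protein in which it is normally tethered. Such an ACP can be loaded and still fail with an active KS, so a third linker might teach me nothing. The most useful change is to test *E. coli* holo-ACP, a naturally independent type II carrier, beside ours. The precedent is thin and comes from a bird enzyme, and many excised carriers work well, so only product formation can decide this case.

First, I will measure each carrier's holo fraction by mass spectrometry and equalize the holo amounts. I will confirm that the KS becomes acetylated and both carriers become malonylated, leaving AT out of one sample to reveal self-loading. Should priming or loading fail, Sfp and the appropriate acyl-CoA can convert apo-ACP to acetyl-ACP or malonyl-ACP.

Next, I will set up 50 µL per carrier in 50 mM phosphate (pH 7.5), 1 mM DTT and 10% glycerol. Each tube needs 100 µM ACP, 5 µM each of KS-AT and KR, 50 µM each of acetyl-CoA and malonyl-CoA, and 4 mM NADPH. Controls will omit KS, include cerulenin, or use a catalytic cysteine-to-alanine mutant to expose contaminating host synthases.

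The tubes will stand for three hours at room temperature, followed by 20 minutes at 65 °C in 0.35 M KOH. I will then acidify, extract with ethyl acetate, dry, silylate and compare the GC-MS traces with authentic 3-hydroxybutyrate.

If only the bacterial carrier gives KS-dependent product, I can report that the KS performs one condensation and that our excised ACP is the likely obstacle. The final dye remains unknown. If both fail, I still cannot reject the gene. I will check KR activity on each acetoacetyl-ACP, consider a tethered carrier construct, and assay the full-length enzyme, because cutting out the KS may have compromised it too.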